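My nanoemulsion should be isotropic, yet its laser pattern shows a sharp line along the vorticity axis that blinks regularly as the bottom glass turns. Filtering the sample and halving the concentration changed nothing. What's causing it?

It's most likely scattering from a scratch, dirt or wipe marks on the rotating glass. Regular blinking suggests a mark passing through the beam, and the lack of response to filtering or dilution points away from the droplets. A groove scatters perpendicular to its length, so one running along the flow gives a sharp line along vorticity.

The quickest test is to run water at two speeds with the same optical settings. Record full turns, since a blank at one plate angle can miss the mark. If the line remains and flashes at the same plate angles, it comes from the instrument. These are the causes I'd check, in order:

- A scratch will survive cleaning and usually shows under a low-angle torch. Move the beam to another radius or replace the plate.
- Dust, a smear or dried residue will change after washing. Use dilute detergent, filtered water and isopropanol, then blow dry, since circular wiping leaves just this kind of mark.
- Plate wobble can swing a reflection onto the detector, in which case the line or beam spot usually wanders too. Reseat the glass and block the reflection with an iris.

If you can't remove it, discard the affected frames or mask the line in both sample and blank, using one fixed mask sized from the water frames. A single static background won't cancel a blinking feature, so any subtraction needs matching plate angles. If water shows nothing at any angle, reload the emulsion and look for a bubble or fibre riding on the glass.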